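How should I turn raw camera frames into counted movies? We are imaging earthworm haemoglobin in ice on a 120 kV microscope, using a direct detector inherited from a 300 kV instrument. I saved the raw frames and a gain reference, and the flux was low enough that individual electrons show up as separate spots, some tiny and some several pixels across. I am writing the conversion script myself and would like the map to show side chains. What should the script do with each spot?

Most scripts put one count at each spot's intensity-weighted centroid. That works for small spots, but your sensor at 120 kV will produce many large ones, perhaps a quarter of the total. In these, faint outlying charge, probably from backscattering, drags the centroid away from where the electron entered. The brightest pixel is a clearly better position, and sharing the count evenly over the spot is better still, because it suppresses high-frequency noise from poorly located electrons.

1. Gain-correct and threshold the frames, then group connected pixels into events.
2. Start by calling five or more pixels large. To refine this, reconstruct each size separately with equal event counts and identical particles and alignments. Cut where the half-map Fourier shell correlation (FSC) worsens sharply.
3. Put small events at their sub-pixel centroids.
4. For a large event covering N pixels, add 1/N to each. This is the change that matters most, and further weighting adds little.
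5. Compare with plain centroid counting, using all events and fixed alignments. Calculate the signal-to-noise ratio, SNR = 2FSC/(1 − FSC), for both and plot their ratio against frequency. Expect roughly a fifth more SNR at half Nyquist, and more beyond it.
6. Reprocess from motion correction onward. Better images also align better, so fixed alignments can hide much of the benefit.

If your format only stores points, use brightest pixels for large events and flag them. Before summing, multiply their image's Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)], where NPS is the noise power spectrum and measurements use equal counts.

The evidence comes from one detector model, so confirm the cutoff and ranking on yours. Expect a resolution gain of tenths of an ångström, and remember that chromatic aberration may still limit you.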